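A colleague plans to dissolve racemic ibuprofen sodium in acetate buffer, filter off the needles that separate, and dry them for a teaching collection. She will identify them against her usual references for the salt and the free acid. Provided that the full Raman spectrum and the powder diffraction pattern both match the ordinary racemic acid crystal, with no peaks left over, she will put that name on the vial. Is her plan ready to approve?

The plan is sound. A standard reference set lets you down when the sample contains a form that it lacks and the assignment hangs on one band. Dried (S)-ibuprofen precipitate, for instance, can contain a crystal form whose aryl C=C band sits at 1614 cm⁻¹, just where the melt's does. That form can accompany the usual crystal in material recovered from acetate buffer, so the medium alone is no reassurance.

Her acceptance condition, however, already requires agreement across the entire spectrum and the diffraction pattern. Diffraction establishes that the needles are crystalline and identifies their lattice, while an appreciable amount of another crystal form would leave peaks unexplained. Her label also describes the dried solid, which is exactly what she will measure. Following wet samples over time or preparing a melt reference would add nothing to that identification.

She should collect and dry the needles, record both measurements, and overlay them on her existing references. With the matches she specifies, she should label the vial as ordinary crystalline racemic ibuprofen free acid.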